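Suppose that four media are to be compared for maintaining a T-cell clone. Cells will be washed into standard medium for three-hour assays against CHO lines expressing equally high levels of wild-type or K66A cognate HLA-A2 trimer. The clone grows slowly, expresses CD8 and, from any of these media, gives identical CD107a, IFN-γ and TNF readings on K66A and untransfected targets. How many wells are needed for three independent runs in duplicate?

The count depends on whether a point mutant can represent no stimulation. A weakened ligand, when plentiful, may still excite a sensitive cell and inflate the baseline. K66A does this with hepatitis B envelope-specific T cells, for which V152E is the appropriate control.

The error requires recognition that survives the mutation. For the present clone, highly expressed K66A is equivalent to having no trimer at all, on all three readouts and under the intended conditions. It therefore meets the standard for a silent control, and needs no replacement.

Four media, two targets and duplicate wells give 16 wells per run, or 48 altogether. Average the duplicates, subtract each K66A value from its wild-type partner, and compare the media using the three runs as replicates.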